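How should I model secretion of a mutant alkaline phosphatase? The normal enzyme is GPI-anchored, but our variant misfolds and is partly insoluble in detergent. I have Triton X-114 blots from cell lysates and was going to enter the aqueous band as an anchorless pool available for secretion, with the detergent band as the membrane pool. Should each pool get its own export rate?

Test whether the anchorless pool exists before giving it a rate, by repeating the partition on lysate denatured in 3 M guanidine hydrochloride. Anchored molecules caught in aggregates can stay aqueous, so your second pool could be a product of the assay. Denaturing just the detergent fraction would miss them.

After 45 minutes in guanidine at room temperature, dilute with Triton X-114 buffer to about 0.5 M and separate at 37°C. If the aqueous band largely moves into detergent compared with untreated lysate, masking is likely.

Then confirm the anchor with phosphatidylinositol-specific phospholipase C. Dilution alone leaves enough guanidine to give a false negative, so take off all the aqueous liquid and dissolve each 50 µL detergent droplet in 550 µL of cold 0.1% Triton X-114 in PBS. Digest with 8 U for 2.5 hours at room temperature beside a mock reaction, then separate again. Watch for disappearance from detergent, since the cleaved product binds PVDF poorly.

Experience with this procedure is limited to prion protein mutants, so check that wild-type phosphatase responds. It can challenge your two-pool assumption, but it cannot be assumed to supply pool sizes.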